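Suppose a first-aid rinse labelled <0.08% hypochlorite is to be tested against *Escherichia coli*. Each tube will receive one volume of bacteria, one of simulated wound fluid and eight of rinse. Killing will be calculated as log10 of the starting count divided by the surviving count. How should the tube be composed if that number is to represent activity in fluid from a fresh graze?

Organic matter consumes chlorine, and equal total protein need not give equal killing. The load must therefore be chosen by how well it reproduces killing in equally diluted acute exudate. Low albumin overshoots by several log10, protein-rich albumin plus erythrocytes undershoots, and peptone plus low albumin comes close. That is known for *Staphylococcus aureus* and *Pseudomonas aeruginosa*, and assumed here for *E. coli*.

The required final levels are 2 g/L peptone and 0.3 g/L albumin, and mixing dilutes each tenfold. Hence, use 3 g/L albumin stock, and suspend the cells in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2.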